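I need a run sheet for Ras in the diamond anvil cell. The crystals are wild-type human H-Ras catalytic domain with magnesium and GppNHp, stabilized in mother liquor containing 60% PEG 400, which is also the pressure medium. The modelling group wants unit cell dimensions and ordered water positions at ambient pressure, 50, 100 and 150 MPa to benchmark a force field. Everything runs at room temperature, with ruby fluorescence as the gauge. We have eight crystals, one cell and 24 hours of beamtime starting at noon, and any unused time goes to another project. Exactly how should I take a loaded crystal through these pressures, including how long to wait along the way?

Our crystal starts in the liquid that will transmit the pressure, so there is no new soak to wait for. Evaporation during loading could shrink the lattice, but ordinary prompt sealing handles that, and 60% PEG 400 should remain hydrostatic over this range. Closing the cell can itself apply pressure, so we take the ambient point barely sealed.

At each increase, elastic compression is effectively immediate. Water then redistributes between crystal and liquor, which over about a hundred micrometres should take seconds to minutes, even in viscous PEG. The Ras switch regions ordinarily exchange much faster, and GppNHp hydrolysis should be negligible during a run. Gasket settling probably sets our wait, and nothing here calls for hours.

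Reading the pressure is more delicate. A 50 MPa step moves the ruby line only about 0.018 nm, while one degree moves it about 0.007 nm. A warming hutch could therefore mislabel our points substantially unless we use an unpressurized reference at the same temperature.

Meanwhile, the crystal accumulates dose as pressure rises, so radiation damage could masquerade as pressure-dependent changes in cell dimensions or waters. Returning to ambient exposes irreversible change, and eight crystals give us room for replacements and different orientations.

We load, seal and collect at ambient, then at 50, 100 and 150 MPa, ramping over five minutes and waiting ten each time. We bracket each low-dose dataset with ruby readings against a temperature-matched reference. We then decompress at the same pace and repeat ambient, rejecting series that fail to recover. We run three differently oriented crystals, about ten hours altogether, and release the remaining time. We can be fairly confident these waits suffice.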